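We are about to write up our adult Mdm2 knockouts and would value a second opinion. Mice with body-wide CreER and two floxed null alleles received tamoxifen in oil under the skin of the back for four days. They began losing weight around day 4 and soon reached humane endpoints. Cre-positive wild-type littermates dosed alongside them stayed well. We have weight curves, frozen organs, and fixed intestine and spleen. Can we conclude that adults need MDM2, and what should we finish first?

Confirm the deletion in the tissues you have banked, then report that adults need MDM2. Run PCR for the recombined allele on the frozen organs, and stain intestine and spleen from both groups for p53 and p21. That ties the illness to loss of the gene and release of p53.

Early collapse confined to mutants deserves suspicion when a p53-sensitizing allele has been induced by tamoxifen in oil injected into the peritoneal cavity. The procedure and the genotype can then combine to damage the gut, while matched controls look fine. Your injections went under the skin, so there was no abdominal bolus, and you have no reason to spend more animals comparing routes. Weight loss at about day 4 is also what complete Mdm2 loss should produce.

Finish the analysis in the usual way. Have the sections scored blind, plot each animal's weight as a percentage of its starting value, and show time to humane endpoint with Kaplan–Meier curves. Your littermates account for tamoxifen and Cre activity. State the dose, vehicle, route and endpoint criteria in the methods.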